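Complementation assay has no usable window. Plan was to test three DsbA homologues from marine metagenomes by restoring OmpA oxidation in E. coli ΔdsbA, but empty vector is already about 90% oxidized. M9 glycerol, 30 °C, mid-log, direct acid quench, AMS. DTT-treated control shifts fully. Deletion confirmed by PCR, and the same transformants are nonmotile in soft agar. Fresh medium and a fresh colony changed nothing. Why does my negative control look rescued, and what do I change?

Your control is most likely a true null in which OmpA oxidizes slowly without DsbA, probably through air oxidation. Growth in M9 glycerol at 30 °C gives this stable protein hours to catch up, so a steady-state blot hides a large rate defect. Motility still fails because unoxidized FlgI is degraded. Your quench and DTT control argue against a handling artifact.

I'd first limit oxygen. Inoculate thinly into completely filled, sealed screw-cap tubes beside aerated cultures, and quench immediately on opening, before growth levels off. Use glucose in both, since glycerol ferments poorly. Pilot with empty vector, which should lose much of its OmpA oxidation, and E. coli dsbA, which should keep it.

Otherwise, change the readout:

- For a quick ranking, use motility, where you already have a window. Spot all three homologues on 0.3% agar beside empty vector and E. coli dsbA in the same backbone. Avoid added cystine, which can mask Dsb defects.
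- For OmpA itself, pulse with 35S-methionine for 30 seconds, chase for 0, 1, 5 and 20 minutes, then acid quench, label with AMS and immunoprecipitate. Initially reduced OmpA that gradually oxidizes with empty vector would confirm the explanation.
- For numbers without radioactivity, measure alkaline phosphatase activity. Express phoA from a construct, since M9 phosphate represses the native gene, and add iodoacetamide at harvest to prevent oxidation during the assay.

Faster growth at 37 °C might also widen your window, but could destabilize marine proteins, and glucose could repress your promoter.

Before calling any homologue inactive, check that it reaches the periplasm. Foreign signal peptides can work poorly, and even an exported enzyme may fail because E. coli DsbB cannot reoxidize it.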